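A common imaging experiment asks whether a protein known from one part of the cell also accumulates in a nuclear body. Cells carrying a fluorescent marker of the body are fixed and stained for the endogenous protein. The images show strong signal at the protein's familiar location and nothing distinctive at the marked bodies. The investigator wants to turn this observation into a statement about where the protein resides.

Test the same antibody, under the same protocol, on bodies containing fluorescently tagged target, deleting any mitochondrial targeting sequence that would divert the fusion.

This follows because staining equals amount multiplied by local detectability. Blank bodies could reflect either factor. Staining elsewhere measures detectability elsewhere, and staining the marker tests only penetration. The fusion's own fluorescence reveals amount independently.

Compare background-subtracted body-to-nucleoplasm ratios in both channels. Matching enrichment supports "no detectable enrichment" for your endogenous negative, whereas enrichment of the tag alone leaves recruitment undetermined. This failure's frequency is unknown, so check each antibody.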